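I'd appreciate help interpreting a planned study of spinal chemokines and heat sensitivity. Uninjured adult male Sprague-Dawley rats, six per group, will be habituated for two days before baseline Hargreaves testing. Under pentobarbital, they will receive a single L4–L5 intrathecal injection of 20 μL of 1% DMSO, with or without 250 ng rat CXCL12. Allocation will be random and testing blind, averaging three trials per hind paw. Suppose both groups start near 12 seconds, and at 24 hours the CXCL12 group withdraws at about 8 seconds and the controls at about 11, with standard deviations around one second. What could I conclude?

My first thought is whether the procedure itself could shorten withdrawal. Lumbar puncture can irritate roots, and pentobarbital can disturb temperature and responsiveness. However, both groups receive these and the same dilute DMSO, and the anaesthetic should have largely worn off by 24 hours. The controls' one-second drop suggests that procedure and retesting together contribute little.

I also wonder about endotoxin, since only one group receives recombinant protein. At a typical specification of under 1 endotoxin unit per microgram, 250 ng would carry roughly 25 pg or less. That is far below the intrathecal doses normally used to provoke hypersensitivity, so the lot would need to be badly contaminated to explain this result.

That leaves a three-second difference between groups, with a rough 95% confidence interval of 1.7 to 4.3 seconds, taking each rat as the unit.

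I would conclude that a single 250 ng intrathecal dose of CXCL12 is sufficient to produce heat hypersensitivity at 24 hours in uninjured male rats. The experiment would not establish that endogenous CXCL12 drives pain after injury, or identify the receptor or cells responsible. Because intrathecal material also reaches the dorsal root ganglia, the site of action could be there, in the cord, or both.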